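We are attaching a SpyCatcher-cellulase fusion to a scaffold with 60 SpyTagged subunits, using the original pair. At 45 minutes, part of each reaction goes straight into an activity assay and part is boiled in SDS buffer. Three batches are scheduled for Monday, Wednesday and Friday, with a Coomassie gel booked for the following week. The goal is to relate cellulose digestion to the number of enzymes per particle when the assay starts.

Analysis plan: We will replace next week's gel with one for each batch, run immediately after five minutes at 95 °C. Conjugate may keep forming in boiled samples, possibly because SpyCatcher refolds, so waiting could credit particles with enzymes they did not carry and distort the activity relationship. Enzymes per particle will be 60 × (1 − U/U0), where U and U0 are the unshifted subunit intensities in the reaction and an equally loaded unreacted reference. Evidence for this drift is limited, so we will permit storage only if stored and immediately run aliquots of an incomplete reaction agree.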